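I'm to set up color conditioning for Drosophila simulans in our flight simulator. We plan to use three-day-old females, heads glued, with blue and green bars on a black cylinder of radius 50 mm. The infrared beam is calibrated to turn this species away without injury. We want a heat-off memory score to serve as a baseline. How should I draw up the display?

The obvious worry with a new species is the heat dose, but the calibration covers that.

What's still open is where the cue falls on a sense organ that the animal can't move. A position can be good enough for telling stimuli apart and yet poor for remembering them, so a layout chosen for visibility may pass every preliminary check and fail only in the final measurement.

My instinct would be to put the bars at eye level. But in melanogaster, on black, color memory there or lower can be near zero, although the flies distinguish the bars and avoid the heat. It is strongest about 20° up, and nobody knows why. I can only suspect the same of simulans, but if it holds, I'd be recording a capable species as a poor learner.

So I'll start with four alternating bars, 40° wide, 20° high and 90° apart, centered 20° above the eye's equator. On our cylinder, the edges go 8.8 and 28.9 mm above the eye. I'll level each head under a scaled eyepiece, since upward pitch subtracts from that elevation. Then I'll pilot −20° to +30° in 10° steps with separate flies, choose by heat-off preference, and confirm the winner in a fresh batch.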